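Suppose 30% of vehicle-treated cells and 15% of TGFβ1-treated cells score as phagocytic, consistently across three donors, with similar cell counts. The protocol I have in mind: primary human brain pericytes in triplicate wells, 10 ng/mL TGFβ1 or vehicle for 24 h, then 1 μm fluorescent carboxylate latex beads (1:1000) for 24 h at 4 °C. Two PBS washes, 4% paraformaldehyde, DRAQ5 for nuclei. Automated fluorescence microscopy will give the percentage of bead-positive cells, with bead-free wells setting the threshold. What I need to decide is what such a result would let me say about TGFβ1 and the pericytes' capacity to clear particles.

Let's follow a bead. To be engulfed, it must attach and then be wrapped in membrane by actin remodelling. Attachment still happens at 4 °C, but engulfment essentially stops, and our beads spend their whole 24 hours at that temperature.

Could we be counting surface beads, then? Carboxylate latex is sticky, two PBS washes won't remove it all, and fixation holds the rest in place. Ordinary imaging can't distinguish on from in, and bead-free wells only define background fluorescence. Here surface beads should account for nearly all the positives. A halving could simply mean that TGFβ1 changed the cell surface or surrounding matrix.

We also have a day of cold stress, which can make cells retract and alter their bead-catching area. Similar counts argue against unequal cell loss, but don't show that the cells are healthy.

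So we could say that TGFβ1 reduces bead association in the cold, but nothing about phagocytosis or clearance. To test uptake, we should incubate at 37 °C for a few hours, with matched 4 °C wells as the binding control. We can then identify external beads, for example by using biotinylated beads and staining with streptavidin without permeabilising, and score only the internal ones.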